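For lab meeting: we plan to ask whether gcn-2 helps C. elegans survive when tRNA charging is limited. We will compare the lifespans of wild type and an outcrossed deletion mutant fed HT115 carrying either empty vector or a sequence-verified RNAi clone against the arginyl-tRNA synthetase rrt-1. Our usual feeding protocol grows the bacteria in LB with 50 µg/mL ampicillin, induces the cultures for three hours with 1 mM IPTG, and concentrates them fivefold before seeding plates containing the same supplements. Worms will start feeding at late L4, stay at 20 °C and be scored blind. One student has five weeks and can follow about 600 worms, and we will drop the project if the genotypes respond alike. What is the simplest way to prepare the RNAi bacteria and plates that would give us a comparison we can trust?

Your usual preparation should deliver RNAi, but because a negative result will end the project, it also matters whether a single strength could make the genotypes look falsely alike.

A wrong clone, background mutations and scoring bias are largely covered by your sequencing, outcrossing and blinding. Starting at late L4 avoids larval arrest. It could leave some synthetase protein in place, but induced, concentrated bacteria on IPTG plates already give a strong feeding dose, so further elaboration is unlikely to help much.

The opposite risk is harder to dismiss. GCN-2 responds to uncharged tRNA by adjusting translation and stress responses, but it cannot replace an essential synthetase. It might protect worms during a partial shortage, while severe depletion overwhelms both genotypes equally. Nothing you describe tells you where your dose falls, and five weeks leaves no room for a lifespan pilot followed by a second run. Mixing in empty-vector bacteria gives you a milder dose alongside it without changing the plates.

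I would therefore keep your growth, induction, concentration and plate recipe, but seed three lawns from density-matched cultures: empty vector, undiluted rrt-1, and one part rrt-1 to three parts empty vector. That gives 600/(2 × 3) = 100 worms per group, spread over several plates, which should reveal a substantial difference but could miss a subtle one. Compare each genotype's response against its own vector control, testing the genotype-by-dose interaction.

If gcn-2 is protective, I expect the mutant to fare disproportionately worse at one or both doses. I am only moderately sure that this dilution will land in the informative range. As one precaution, confirm graded rrt-1 knockdown in both genotypes by RT-qPCR on spare worms before treating similar responses as grounds to drop the project.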